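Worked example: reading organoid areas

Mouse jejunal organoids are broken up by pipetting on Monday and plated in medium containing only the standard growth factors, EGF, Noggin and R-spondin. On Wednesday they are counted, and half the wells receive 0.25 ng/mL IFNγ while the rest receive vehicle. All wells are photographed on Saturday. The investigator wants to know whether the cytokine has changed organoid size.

IFNγ can masquerade as a growth inhibitor when it reaches fragments within minutes of disruption, because even this low dose reduces the establishment of injured tissue. That sensitivity is gone after 90 minutes of cytokine-free recovery. These cultures had two days. Their three-day exposure also falls short of the five days that can deplete stem cells.

The ordinary analysis therefore applies. Calculate mean organoid area for each well, divide the treated average by the vehicle average, and repeat across independent cultures. Interpret the ratio as an effect on growth.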